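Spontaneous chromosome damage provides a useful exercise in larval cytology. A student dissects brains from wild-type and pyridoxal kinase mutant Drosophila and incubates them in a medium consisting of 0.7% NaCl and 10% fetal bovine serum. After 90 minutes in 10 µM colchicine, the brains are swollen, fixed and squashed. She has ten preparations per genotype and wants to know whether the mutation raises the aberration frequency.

These preparations can be scored and compared in the ordinary way. Unequal arrest becomes a concern when the mutant brains are incubated with added glucose. At 1% glucose, a large minority of their dividing cells retain spindles despite colchicine, and 1.7 mM tyrosine is included to reduce that fraction. The student's medium contains only saline and serum. Under those conditions both genotypes lose their spindles, and tyrosine is unnecessary.

She should first code the slides so that she scores them without knowing the genotype. She then examines well-spread metaphases, aiming for about 800 per genotype, distributed across the ten brains. For each brain, the frequency is 100 × aberrations / metaphases. The two sets of ten values are then compared, with the brain as the unit of replication, because cells from one animal are not independent.

Wild-type brains usually show less than one aberration per 100 cells, whereas the mutants show several. An excess of that kind can be read directly as increased spontaneous breakage in the mutant.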